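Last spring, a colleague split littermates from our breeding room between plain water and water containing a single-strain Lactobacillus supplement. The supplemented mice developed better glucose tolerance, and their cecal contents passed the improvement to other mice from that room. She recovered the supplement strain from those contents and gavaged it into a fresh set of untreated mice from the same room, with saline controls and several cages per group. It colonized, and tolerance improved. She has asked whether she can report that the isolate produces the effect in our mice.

Her donors and recipients came from the same breeding colony, and the donors acquired the trait when one strain was added to that colony's microbiota. Any partners the strain needs were therefore already available in the animals she chose.

Recipient choice becomes a problem when a trait belongs to a separate colony with its own community. Whole contents can then succeed by bringing partners along, while single isolates fail in germ-free or other-vendor mice. The remedy there is to abolish the trait in affected-colony mice with an antibiotic and add isolates back, alongside untreated and antibiotic-only controls. Here there is no such gap between communities, and an antibiotic would only disturb a suitable background.

Her ordinary comparison is the right one. She should calculate the area under each glucose curve, compare isolate and saline groups with cage accounted for, and report the difference, its confidence interval, and the colonization data. She can conclude that the isolate improves glucose tolerance in this colony. Whether it also does so without other bacteria is a separate question.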